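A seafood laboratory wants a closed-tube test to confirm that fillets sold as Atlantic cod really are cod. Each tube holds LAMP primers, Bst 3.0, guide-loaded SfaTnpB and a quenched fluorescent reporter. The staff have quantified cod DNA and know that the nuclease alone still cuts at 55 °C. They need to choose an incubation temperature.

Start from how the light is made. Before reporter runs short,

signal above blank ∝ activated nuclease × cleavage rate × time.

Suppose each activated enzyme cuts 100 reporters. Then 0.5 nM of recognised amplicon releases 50 nM of fluorophore, although that DNA would barely register on a gel. Yield can therefore be traded for nuclease activity. Since the enzyme must keep working among potentially inhibitory LAMP reagents, the optimum can fall below both 55 °C and LAMP's customary 50–65 °C.

The procedure follows:

1. Run complete reactions from 54 down to 42 °C in 2 °C steps, scoring fluorescence from 1,000 copies above matched blanks.
2. Give the nuclease fixed, heat-inactivated amplicon with and without primers, polymerase or both. Dilute whatever inhibits.
3. Retest the cooler settings on template dilutions. Take the one consistently detecting least DNA in a fixed time with negative blanks, extending the range if an edge wins.
4. Verify against qPCR on fillets, including haddock and pollock, because cooling may allow mispriming.

Expect roughly 46–48 °C, though evidence across primer sets is thin and your scan decides.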